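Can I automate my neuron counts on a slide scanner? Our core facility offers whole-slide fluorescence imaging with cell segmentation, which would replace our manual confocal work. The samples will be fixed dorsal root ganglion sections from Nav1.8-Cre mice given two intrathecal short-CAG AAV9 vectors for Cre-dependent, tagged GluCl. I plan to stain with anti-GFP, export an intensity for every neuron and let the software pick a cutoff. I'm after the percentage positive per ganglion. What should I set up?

Set up a test of the stain before the batch run. These vectors produce weak tag immunostaining in fixed sections despite making functional channels. Software will return a cutoff even when positive and negative cells overlap, and measuring more neurons won't remove that overlap.

Scan a few injected and uninjected sections together with auto-exposure off, leaving adjacent ones RNase-free. Inspect the exported histograms. You need a separate bright population, with everything else resembling uninjected ganglia, and a percentage that stays steady across nearby cutoffs. This tests countability only. Whether the faintness comes from little protein or poor detection is undecided.

If the histograms merge, run RNAscope on the spares with the eGFP probe. Scan matching negative-control probe sections identically, and enter their mean plus two standard deviations as your fixed threshold. Expect countable signal, but don't advertise it as more accurate, since that is unproven. It reports mRNA from either subunit. Put injected Cre-negative tissue through whichever pipeline you choose to measure leak. Automate the antibody count only if it passes, and otherwise automate the RNAscope count.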